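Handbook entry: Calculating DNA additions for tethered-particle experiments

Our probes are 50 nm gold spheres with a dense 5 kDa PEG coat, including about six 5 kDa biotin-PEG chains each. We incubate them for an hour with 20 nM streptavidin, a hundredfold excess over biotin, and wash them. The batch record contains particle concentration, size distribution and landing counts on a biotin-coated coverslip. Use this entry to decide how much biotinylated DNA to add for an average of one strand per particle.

Establish streptavidin loading before calculating the DNA addition. Sparse biotin is largely buried when its tether matches the surrounding PEG, and association can slow from about 10⁷ to 10²–10³ M⁻¹s⁻¹. This recipe may therefore leave most probes unable to bind DNA, despite the excess protein.

1. Remake the coat with 3 kDa background PEG, keeping the 5 kDa tether. This matters most because it exposes the biotin. If the coat cannot change, start with micromolar streptavidin.
2. Plan occupancy with f = 1 − exp(−kCt), using the association constant in the brush k, protein concentration C and time t. The old recipe predicts only about 1–7%.
3. Add particles slowly to stirred streptavidin at 20, 200 and 2,000 nM. This order of addition limits aggregation.
4. Wash all batches, including the old one, and match particle concentrations. Measure initial landing rates on biotin and subtract a blocked control, because sizing can miss empty particles.
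5. Confirm that the new coat's rates plateau with protein concentration, well below the transport limit. Otherwise, diffusion could conceal loading differences. Use the plateau batch as the reference.
6. Calculate mean loading as m = N × (rate/reference rate), where the saturated loading N is at most six. The empty fraction is exp(−m), which tells you how many probes cannot accept DNA.
7. Choose a saturated batch and begin the DNA titration at one strand per particle, since extra DNA cannot rescue empty probes.

These estimates rest on limited evidence and assume that capture is proportional to protein count. Vary the incubation time to check whether your sites fill slowly or remain inaccessible.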